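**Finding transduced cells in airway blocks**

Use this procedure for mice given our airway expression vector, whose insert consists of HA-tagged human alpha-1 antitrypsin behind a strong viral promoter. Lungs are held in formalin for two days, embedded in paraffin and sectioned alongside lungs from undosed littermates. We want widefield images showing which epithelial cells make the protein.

1. Check the insert. Plentiful TagGFP2 or mScarlet merits an unstained look first, verified by staining because labs report inconsistent survival in paraffin. Neither HA nor antitrypsin is a fluorescent reporter, so immunostain as usual.
2. Dewax, rehydrate and perform the antibody's recommended retrieval to expose masked epitopes.
3. Block to limit nonspecific binding, then incubate with anti-HA overnight.
4. Wash and add fluorescent secondary to make the tag visible. Wash again and mount with DAPI.
5. Photograph dosed and undosed lungs at identical settings to distinguish expression from background.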